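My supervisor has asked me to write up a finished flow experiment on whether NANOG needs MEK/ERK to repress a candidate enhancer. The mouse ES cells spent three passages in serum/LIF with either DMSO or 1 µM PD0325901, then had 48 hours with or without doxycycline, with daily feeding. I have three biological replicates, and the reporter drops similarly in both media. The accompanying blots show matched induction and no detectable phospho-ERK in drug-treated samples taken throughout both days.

Before I trust a response that survives an inhibitor, I want to know that the inhibition lasted. I would worry if these were 2i cultures, where CHIR99021 can bring phospho-ERK back some 8 hours after a feed. That is how Nanog autorepression can look ERK-independent despite disappearing under PD0325901 alone.

These cells received only PD0325901 in serum/LIF. With no CHIR present, that source of rebound is absent. Experience varies among labs, so suppression is worth checking in any line, but our blots already span the assay. Induction matches too. I can analyse this as planned without adding conditions.

I'll subtract the nonfluorescent control's median from each sample median, then work out 1 − (induced/uninduced) for every replicate. Each doxycycline well gets divided by its partner in the same medium, because the drug can move the baseline. I'll plot the individual values and give the difference between media with its uncertainty, next to the blots.

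My write-up will say that repression of this enhancer does not require MEK/ERK under these conditions.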